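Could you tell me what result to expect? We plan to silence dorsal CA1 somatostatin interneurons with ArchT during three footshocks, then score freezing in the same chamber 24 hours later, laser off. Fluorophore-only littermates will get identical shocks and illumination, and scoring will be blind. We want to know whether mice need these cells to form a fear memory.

Tissue heating is the usual worry, but your controls receive the same light. I'd look instead at the fact that learning happens in one circuit state and testing in another. A condition present during learning can become something that retrieval requires. Here, silencing disinhibits some principal cells, probably drawing them into a memory that the chamber alone reactivates poorly.

So you may well see low freezing, but it wouldn't establish failed formation, because the fear can emerge when the same cells are silenced again. Labs' results are mixed, so check in your own mice.

Before your laser-off test, run two minutes off, three on and two off, without shocks, at the training light settings. Do this in both the training chamber and a distinctly novel one, in counterbalanced order. Compare the rise in freezing with that of your controls, and add ArchT mice shocked without light, which should show none. A reversible, pairing-dependent rise in either chamber would mean that a memory formed.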